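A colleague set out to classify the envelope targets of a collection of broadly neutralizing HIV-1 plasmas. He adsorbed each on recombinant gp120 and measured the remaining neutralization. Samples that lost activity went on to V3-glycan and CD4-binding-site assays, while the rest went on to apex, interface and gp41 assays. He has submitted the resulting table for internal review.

Routing samples by depletion is customary, but it undercounts N332 responses, which can survive gp120 adsorption and then be credited to other sites. He should test every plasma against single and double N332-supersite glycan knockouts, with the doubles catching antibodies that use neighboring glycans. An ID50 drop exceeding twofold in more than three virus backgrounds supports dependence even when adsorption failed. His scheme could miss up to about half of these responses. Experience elsewhere is mixed, so he should cross-tabulate both assays to learn how many it missed here.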